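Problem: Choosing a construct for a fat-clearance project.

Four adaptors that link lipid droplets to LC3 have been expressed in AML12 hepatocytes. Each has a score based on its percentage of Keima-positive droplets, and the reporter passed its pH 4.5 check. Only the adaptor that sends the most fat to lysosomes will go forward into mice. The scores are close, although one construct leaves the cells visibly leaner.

Keima scores reflect lysosomal acidity as well as delivery, and incoming lipid can reduce that acidity. Your strongest adaptor could therefore be the most undercounted, even with a perfect clamp result.

For each construct, count lipid-stained droplets surrounded by tagged LAMP1 in z-stacks, and determine what fraction of them Keima detects. If that fraction is low or varies between constructs, rank by enclosure. Before choosing, measure surface LAMP1 and triglyceride release into serum-free medium over about six hours. The leaner cells may be exporting delivered fat, which no image count includes.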